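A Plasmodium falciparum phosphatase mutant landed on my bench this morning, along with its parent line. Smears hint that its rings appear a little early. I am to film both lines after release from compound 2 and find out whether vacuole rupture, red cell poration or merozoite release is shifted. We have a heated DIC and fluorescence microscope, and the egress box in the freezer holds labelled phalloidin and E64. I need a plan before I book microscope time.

I should take all the timings, and choose the movie length, without E64. It would leave porated cells conveniently intact, but it can also delay the steps it allows. Vacuole rupture and poration may take roughly twice as long from washout and become more scattered. Giving it to both lines would not protect the comparison, because the mutation might act through a protease that E64 blocks.

My plan is as follows.

1. I will hold mature schizonts in 1 µM compound 2 for 4–6 hours, using the same duration for both lines.
2. I will wash them into 37°C medium with phalloidin and no E64. Washout is time zero.
3. I will start every movie at four minutes, since controls may begin bursting around eight and a fast mutant sooner.
4. I will run a pilot to about 30 minutes and adjust the window to what I see. Most controls should have ruptured by about 20 minutes.
5. I will score vacuole rupture by DIC as a sudden loss of contrast, with merozoites becoming more distinct and mobile. Poration comes only seconds before host rupture, so I need fast frames. Failing that, I will give host rupture time as its upper bound.
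6. I will enter cells already burst in the first frame as rupturing at or before four minutes, because dropping them would make a fast line look slower. I will also report the fraction that never ruptures.
7. I will use E64 in a separate arm, to ask whether poration happens at all and whether any phenotype needs cysteine protease activity.
8. I will confirm any odd morphology in schizonts that have never seen a PKG inhibitor.

Reports of the delay are mixed, and support for masking is weaker still, so halving E64 times would be unjustified. To check both here, I will compare control timings, and the mutant-minus-parent difference, with and without E64 over independent experiments.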